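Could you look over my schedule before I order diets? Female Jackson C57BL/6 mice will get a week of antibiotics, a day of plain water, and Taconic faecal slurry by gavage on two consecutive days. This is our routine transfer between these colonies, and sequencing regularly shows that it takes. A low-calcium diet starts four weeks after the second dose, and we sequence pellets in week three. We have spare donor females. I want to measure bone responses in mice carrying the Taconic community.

The four weeks between dosing and diet settle this, and your gavage schedule is fine. Trouble arises when an intervention begins within a few days of gavage, because the donor community needs about a week to assemble. In that case, housing each recipient with a donor can shorten the wait to about a day. Its advantage is mainly speed, and stool communities from the two routes later converge, so you have no reason to pair up your spare females. You are also using a direction that you have already verified.

Collect baseline pellets, give the antibiotics and both doses as planned, and keep untreated mice from both colonies alongside an antibiotics-only group. In week three, read the sequencing as you normally would. Recipients should carry nearly as many donor-specific variants as the donors, retain few native ones and lie near the Taconic controls by unweighted UniFrac.

Once that routine check passes, start the diet at week four and handle all groups alike. Go ahead and place the order.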